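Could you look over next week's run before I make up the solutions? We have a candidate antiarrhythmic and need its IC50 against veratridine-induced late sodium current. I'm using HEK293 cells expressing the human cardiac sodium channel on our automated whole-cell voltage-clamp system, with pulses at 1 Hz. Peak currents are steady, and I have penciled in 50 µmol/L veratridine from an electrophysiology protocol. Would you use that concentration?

Keep your 50 µmol/L and run the usual concentration series. I would drop to nanomolar veratridine for intact, paced heart cells, where sodium gained over successive beats can end in calcium overload. Yours are dialyzed cells at a commanded voltage, and you are reading channel current directly, so an electrophysiology protocol is the right source.

Wait for a steady veratridine response, then add increasing concentrations of your candidate with veratridine still present. Include vehicle wells to track rundown. Normalize leak-corrected late current to its value in veratridine alone, and fit a Hill curve for the IC50.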